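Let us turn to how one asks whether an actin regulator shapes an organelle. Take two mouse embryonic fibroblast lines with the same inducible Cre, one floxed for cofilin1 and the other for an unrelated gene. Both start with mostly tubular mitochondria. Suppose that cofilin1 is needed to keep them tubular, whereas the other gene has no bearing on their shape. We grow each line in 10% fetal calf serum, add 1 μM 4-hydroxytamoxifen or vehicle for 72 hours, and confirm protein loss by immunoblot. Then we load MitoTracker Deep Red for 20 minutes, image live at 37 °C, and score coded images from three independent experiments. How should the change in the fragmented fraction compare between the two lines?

Live scoring of mitochondrial shape was developed largely on flat, adherent cultured cells. It relies on cytoplasm thin enough to resolve individual tubules, enough membrane potential to accumulate the dye, and a treatment that leaves the cells otherwise healthy. Embryonic fibroblasts normally meet the first two conditions well, and both lines start with tubular networks, leaving ample room to detect fragmentation.

The third condition deserves a look, because tamoxifen and its metabolites can disturb mitochondrial respiration and membranes. To obscure the comparison, the drug would have to fragment most cells in both lines, or affect one line much more than the other. Such toxicity generally appears at several micromolar and above, whereas 1 μM is a routine induction dose, and binding to serum proteins lowers the free concentration further. Moreover, the unrelated floxed line receives the same drug and activates the same Cre, so any shared effect of either would appear as a rise over its own vehicle control.

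Cofilin1 loss might also change the properties on which the measurement depends. Severe rounding could make overlapping tubules hard to resolve, and a collapse of membrane potential could weaken staining. However, cofilin-depleted fibroblasts generally remain adherent and spread, with excess actin filaments, and moderate dimming does not turn a continuous tubule into separate pieces. Either effect would have to be gross, and therefore evident in the images, to change the scoring.

The fragmented fraction should therefore rise clearly with 4-hydroxytamoxifen relative to vehicle in the cofilin1 line, while changing little or not at all in the unrelated line. The size of the rise cannot be predicted from the information given, but with protein loss confirmed, the difference between those two changes can reasonably be attributed to losing cofilin1.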